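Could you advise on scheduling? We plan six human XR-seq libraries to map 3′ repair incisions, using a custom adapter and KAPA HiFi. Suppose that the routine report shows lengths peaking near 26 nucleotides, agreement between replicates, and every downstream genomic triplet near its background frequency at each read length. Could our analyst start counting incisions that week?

The thing to settle is whether processing has added molecular forms that your analyst would count as originals. Electrospray does this when it attaches solvent to a small amine and moves its signal to another mass. In XR-seq, KAPA HiFi can copy fragments lacking a 3′ adapter, probably by priming on insert bases like the adapter's start. Trimming those pulls the apparent cut toward the lesion.

That process leaves the adapter's first three bases overrepresented just beyond short reads. Your supposed report covers every triplet at every length, including your adapter's, and shows no excess. Filtering would mainly sacrifice genuine cuts, so book the analyst for that week and use the trimmed ends as they stand.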